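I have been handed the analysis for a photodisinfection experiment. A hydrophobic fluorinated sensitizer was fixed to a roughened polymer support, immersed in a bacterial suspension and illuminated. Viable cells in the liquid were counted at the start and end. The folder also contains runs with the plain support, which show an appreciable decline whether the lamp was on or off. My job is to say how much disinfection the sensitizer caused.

My first instinct is to deduct the plain support's decline. But a loss that ignores the lamp suggests adhesion, and adhesion depends on the surface. That polymer is now covered. I cannot assume that a hydrophobic coating catches more cells, because a fluorinated one can catch almost none. In that case my deduction would erase real killing.

So I need the coated support in the dark. I will ask for all four combinations of surface and lighting, in triplicate or better, under otherwise identical conditions. With L = log10(initial/final), my estimate is [L(coated, lit) − L(coated, dark)] − [L(plain, lit) − L(plain, dark)]. Each surface is compared with itself, and I am assuming that the losses act independently.

If the coated dark count holds steady and the plain runs match, I will credit essentially the full reduction to photosensitization and mention the plain loss separately.

The evidence that such coatings reduce adhesion is slim, so I must measure it here. Should the coated dark count fall substantially, I will need attached cells recovered and plated to compare total survivors.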